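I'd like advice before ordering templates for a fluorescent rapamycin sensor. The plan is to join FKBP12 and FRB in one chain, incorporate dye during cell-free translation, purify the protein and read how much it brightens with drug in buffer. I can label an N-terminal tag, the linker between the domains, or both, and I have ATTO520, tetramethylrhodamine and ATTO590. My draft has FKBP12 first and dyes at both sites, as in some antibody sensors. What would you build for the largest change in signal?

The signal comes from a quenched dye that brightens when rapamycin bridges the two domains. Your response is fluorescence with drug divided by fluorescence without it. Extra quenching therefore helps only if binding releases it, and light that ignores the drug pulls the ratio towards one.

That makes two changes to your draft important. Double labelling can help antibody sensors, but in the FRB and FKBP12 fusion a second dye in the linker lowers the response. A single N-terminal dye also responds more with FRB first, whichever of your three dyes you use.

1. Order a template with a short N-terminal tag, eight flexible residues, FRB, a linker of about fifteen residues and then FKBP12.
2. Incorporate ATTO520, the best responder of the three, into the tag during translation. Leave the linker unlabelled.
3. Purify the sensor and dilute it to 0.5 nM in phosphate-buffered saline containing Tween 20 and 1% bovine serum albumin.
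4. At 25 °C, read matched samples with 1 µM rapamycin and with solvent alone.
5. Divide the first reading by the second. Expect about 1.5-fold brightening, since most of the quenching persists after binding.

You may wonder why these choices work. The reason for the second dye's penalty is unknown. It might add quenching that binding cannot relieve, or it might stay bright and dilute the change. The advantage of FRB first is probably due to tryptophan, which quenches dyes at close range, as FRB has four and FKBP12 has one. However, swapping the domains also moves the dye relative to the binding interface, and that could be responsible instead.

Your order form reads the same under any of these explanations. Build the FRB-first sensor with one N-terminal ATTO520.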